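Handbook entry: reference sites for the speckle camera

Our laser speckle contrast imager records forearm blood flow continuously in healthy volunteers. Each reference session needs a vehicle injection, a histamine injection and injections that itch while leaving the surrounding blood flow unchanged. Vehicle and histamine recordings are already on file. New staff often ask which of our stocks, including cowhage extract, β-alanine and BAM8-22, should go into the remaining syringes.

1. Keep cowhage out of the syringes. It is nearly flare-free on spicules, but injection enlarges the response roughly tenfold, probably by reaching deeper mechano-insensitive C-fibres. Changing the camera cannot prevent that.
2. Inject 50 µL of β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL) intracutaneously, because both itch while largely sparing those fibres.
3. Accept a small red spot after BAM8-22, because local histamine release need not produce widespread flare.
4. Pilot both against vehicle and histamine, because the evidence is limited and the area threshold needs checking on this instrument.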